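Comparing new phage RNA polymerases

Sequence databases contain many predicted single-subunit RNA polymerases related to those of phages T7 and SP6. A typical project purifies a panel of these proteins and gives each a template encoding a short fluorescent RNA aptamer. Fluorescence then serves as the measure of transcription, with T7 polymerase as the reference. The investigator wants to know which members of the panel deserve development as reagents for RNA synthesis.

Most people begin by running the whole panel in T7 buffer at pH 7.5. This understates some enzymes, because certain T7 and SP6 relatives give roughly two to six times more aptamer fluorescence near pH 6.5. Titrating down to neutrality misses the peak, as most of the gain has disappeared by pH 7.

Unless the intended process fixes the pH, assay every candidate at both 6.5 and 7.5. Supply a promoter that each recognises, since this can matter as much as pH, and choose a buffer that holds the intended value, remembering that Tris buffers poorly below 7. Shortlist each enzyme on the higher of its two signals.

Buffer identity or an effect of pH on the reporter could explain part of the gain, so check it on the intended product before production. Transcribe that template at both measured pH values in one buffer, and compare full-length RNA from equal reaction volumes on a denaturing gel. Where long-RNA yield is the priority, retain T7 until a candidate equals it.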